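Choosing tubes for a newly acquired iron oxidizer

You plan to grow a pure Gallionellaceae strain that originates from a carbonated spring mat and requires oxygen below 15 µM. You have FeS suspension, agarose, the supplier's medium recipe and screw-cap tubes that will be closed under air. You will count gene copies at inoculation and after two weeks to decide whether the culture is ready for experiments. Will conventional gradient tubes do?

Diagnosis: They will. Semisolid tubes perform poorly when the job is to enrich Gallionellaceae from a spring mat rich in them. The family then ends up below a tenth of the bacteria, while liquid medium over an FeS-free shelf beside the plug yields a large majority from highly diluted mat.

Your strain's oxygen requirement decides this case. Under air, a shelf sits at roughly 75 µM oxygen, about five times its limit. A semisolid gradient includes the low-oxygen zone it needs, and a pure culture has no competitors to outgrow.

Procedure: Set an FeS-agarose plug across the bottom of each tube, and cover it with the supplier's medium as a semisolid overlay. Leave an air headspace. Inoculate along a vertical line through the gel so that some cells land at a suitable depth, and incubate at the recommended temperature beside an uninoculated blank. Oxides also form without cells, so count only copies well above the inoculated amount as growth.

Action: Grow this strain in the conventional semisolid tubes.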